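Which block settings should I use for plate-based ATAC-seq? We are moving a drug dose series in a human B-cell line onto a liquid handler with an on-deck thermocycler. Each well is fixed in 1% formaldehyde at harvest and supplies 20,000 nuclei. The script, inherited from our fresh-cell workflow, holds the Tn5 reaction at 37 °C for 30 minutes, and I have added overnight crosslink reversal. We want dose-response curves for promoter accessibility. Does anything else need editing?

Change the hold to 55 °C for 30 minutes, without shaking. Extra heat reduces transcription start site (TSS) enrichment in fresh nuclei, but in fixed nuclei it raises enrichment by roughly half. Your inherited setting gives away promoter signal, whether a robot or a person does the pipetting.

Afterwards, dispense 60 µL of 10 mM Tris, pH 8.5, with 0.067% SDS and 1.33 mg/mL proteinase K into each 20 µL reaction. Seal, shake at 1,000 rpm for 15 hours at 65 °C, and purify.

You will lose a little enhancer coverage and gain mitochondrial reads, which may consume half the run. Your minimum depth is the required nuclear reads divided by one minus the mitochondrial fraction.

Support across cell types is limited, so first run spare wells at both temperatures. Compare TSS enrichment, mitochondrial fraction and the fraction of nuclear reads in pooled peaks, since the last alone can miss the improvement. Then lock one temperature for every plate, or shifts in apparent motif accessibility could pass for drug effects.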